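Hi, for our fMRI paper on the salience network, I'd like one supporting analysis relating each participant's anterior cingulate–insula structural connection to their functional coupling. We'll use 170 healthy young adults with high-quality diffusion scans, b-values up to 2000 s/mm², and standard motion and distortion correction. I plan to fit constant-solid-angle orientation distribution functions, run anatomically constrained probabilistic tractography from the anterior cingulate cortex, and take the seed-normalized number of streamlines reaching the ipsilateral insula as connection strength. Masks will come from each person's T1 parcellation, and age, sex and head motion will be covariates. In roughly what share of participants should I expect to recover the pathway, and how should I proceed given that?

Let's start with the route. Tracing in monkeys supports a cingulate–insula connection, but our streamlines must leave the medial wall, escape the cingulum, cross callosal and corona radiata fibers, and then turn into the insula through the thin white matter beside the claustrum. At each crossing, a larger bundle offers an easier continuation.

Motion and distortion are reasonably covered, individual masks limit registration error, and 170 people would be enough for a moderate correlation if we measured the connection well. None of that solves the crossings. Constant-solid-angle functions at b = 2000 resolve wide crossings but can miss a weak population among dominant ones, and anatomical constraints reject implausible endpoints without supplying a missing direction.

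With enough seeds we could get a stray hit in almost everyone, so we should count only a reproducible, anatomically plausible bundle as recovery. On that definition I would expect a minority, perhaps a quarter or fewer and possibly almost none. That is a guess from the geometry, and it will depend on the masks and tracking settings.

Now suppose we compare someone with many streamlines to someone with none. They may differ in the connection, but they may equally differ in path length, folding or the strength of the crossing bundles. Seed normalization and our covariates remove none of these, and shorter distance can itself accompany stronger functional coupling. Treating zeros as weak connections could therefore create a correlation, while dropping them would select for easily tracked anatomy.

The risk that our measure mostly reflects trackability is too high to run this as planned. We should first pilot about 20 participants, blind to coupling, using constrained spherical deconvolution and requiring a consistent route with counts that are stable across repeated runs. If nearly all pass, we can proceed with path length as an added covariate. Otherwise, as I expect, we should drop this supporting analysis, without reading the failure as anatomical absence.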